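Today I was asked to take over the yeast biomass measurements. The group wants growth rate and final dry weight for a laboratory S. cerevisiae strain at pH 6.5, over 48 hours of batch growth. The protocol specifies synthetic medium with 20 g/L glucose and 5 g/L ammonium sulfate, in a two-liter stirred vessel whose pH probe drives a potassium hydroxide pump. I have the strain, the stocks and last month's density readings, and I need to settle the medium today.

Does the nitrogen source need changing? Ammonium use releases acid, and in an untended flask that acid accumulates. There I would pair ammonium sulfate with urea, 2.5 g/L of each, and buffer lightly, since pure urea or strong neutral buffer can hold back growth.

But this vessel doses base whenever the pH dips, so the acid is neutralized as it appears. I have no drift to design around. I'll make the ammonium medium as written, calibrate the probe, fill the base bottle, set the controller to 6.5 and collect my samples as usual.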